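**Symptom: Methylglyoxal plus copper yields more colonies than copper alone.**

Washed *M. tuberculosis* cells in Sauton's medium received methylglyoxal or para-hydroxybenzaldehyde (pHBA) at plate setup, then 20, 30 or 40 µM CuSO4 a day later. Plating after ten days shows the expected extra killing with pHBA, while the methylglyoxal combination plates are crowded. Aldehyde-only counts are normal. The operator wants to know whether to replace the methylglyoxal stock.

**Likely cause:** Methylglyoxal went in too early. It protects against copper when added beforehand and sensitizes when added simultaneously. Success with pHBA does not validate the schedule for other aldehydes, as pHBA sensitizes after 24 hours of pretreatment and appears to protect on simultaneous addition.

**Remedy:**

1. Leave the methylglyoxal wells untreated at setup, then add a freshly diluted, nontoxic dose together with copper.
2. Retain a pretreated methylglyoxal set from the same stock for comparison. Continue giving 1.2 mM pHBA a day early.
3. Keep the copper series, and match untreated and single-agent controls to each schedule.
4. Incubate for ten days at 37°C, and plate undiluted samples and dilutions through 10⁻⁶.
5. Compute I = log10(combination / aldehyde only) − log10(copper only / untreated), treating counts below detection as bounds.

**Confirmation:** Timing explains the symptom if methylglyoxal repeatedly gives positive values after pretreatment and negative values on simultaneous addition.

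**Limits:** There is no established size for the protection. Induced defenses are a possible but unproven explanation.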